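**Measuring cysteine when pyruvate differs**

In bile duct cancer cells with high cystine uptake, pyruvate binds cysteine as 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC), an adduct that N-ethylmaleimide (NEM) extraction depletes. Adding 1 mM pyruvate raises 2MTDC and lowers 1DC and 3GC, cysteine's irreversible triose phosphate conjugates, yet Cys–NEM does not fall. Anyone measuring only Cys–NEM misses these changes.

A likely explanation is that pyruvate lowers free cysteine, while NEM captures both free and released cysteine. Alternatively, pyruvate may drain the triose phosphates, leaving free cysteine barely changed. Either way, an irreversible thiol trap draws cysteine out of any adduct that reverses during handling, so report Cys–NEM as chemically available cysteine.

The pattern is clearest at 800 µM medium cystine and less certain at the standard 200 µM. Its importance in cells with less cysteine, or at much lower, plasma-like pyruvate levels, isn't established. In any similar system, match pyruvate across conditions by default.

If pyruvate must differ, extract parallel wells for LC–MS. For Cys–NEM, use 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7. For 2MTDC and triose phosphates, use 500 µL of plain 80% methanol per well. This retains more 2MTDC but cannot quantify cysteine.

Measure 1DC and 3GC in either extract, since both tolerate NEM. They track cysteine supply, but give no concentration and aren't validated measures of free cysteine. They also depend on glucose metabolism and are exported, so check triose phosphates and spent medium before attributing a fall to cysteine.

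For workable relative standards, react 2.5 mM 3,3-D2-cysteine separately with 1 mM dihydroxyacetone phosphate (for 1DC) or glyceraldehyde-3-phosphate (for 3GC). Dilute each in ten volumes of the NEM solvent, then dilute the 3GC solution 1:10 in the 1DC solution. Reconstitute dried samples in this mix at 40 µL per µL of cell volume, reserving unspiked plain extract for 2MTDC and triose phosphates. Confirm peaks by retention time and MS/MS.

If your conclusion hangs on free cysteine, size the bound pool. Extract your most different pyruvate conditions with and without NEM. Run a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents, and use it to estimate NEM-labile 2MTDC as a share of Cys–NEM.

NEM extraction remains right for total available cysteine, for glutathione and its disulfide, and for the direction of large changes in cysteine supply in the same base medium. If pyruvate is matched or the bound share is small, keep the usual assay as a measure of chemically available cysteine. If that share is substantial and differs between conditions, report 2MTDC separately, and use the conjugates as supporting evidence only when triose phosphates and export hold steady.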